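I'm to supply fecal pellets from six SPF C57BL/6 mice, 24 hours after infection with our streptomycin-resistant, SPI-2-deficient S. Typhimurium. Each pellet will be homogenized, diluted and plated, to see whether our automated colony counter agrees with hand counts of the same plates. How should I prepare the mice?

I'll be thinning a resident community to admit a newcomer, and what survives can affect how the host responds. With this mutant, streptomycin can leave mice heavily colonized but barely inflamed at one day. For resistant strains, ampicillin gives much more reliable early colitis, for reasons still unknown.

Could that change my answer? It would have to affect either my supply of colonies or the agreement between two counts of one plate. Either drug allows dense colonization, and both counts concern the same colonies whatever the state of the cecum. These mice may well have little colitis, and it will cost me nothing.

I'll give the usual 25 mg streptomycin by gavage, infect 24 hours later, and collect pellets the following day.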